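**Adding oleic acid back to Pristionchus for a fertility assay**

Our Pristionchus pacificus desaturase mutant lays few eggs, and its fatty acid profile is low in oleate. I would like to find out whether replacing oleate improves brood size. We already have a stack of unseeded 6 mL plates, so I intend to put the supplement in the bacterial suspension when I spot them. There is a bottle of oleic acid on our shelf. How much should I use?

Get methyl oleate and make it your main treatment. That choice could matter more than adjusting the amount from your bottle. In C. elegans, lipid added to the food at seeding can rescue as a methyl ester yet do nothing detectable as the free acid. With oleic acid alone, unchanged broods would leave you unable to tell an irrelevant lipid from a poorly delivered one. Sodium oleate may have the same drawback.

Dissolve the ester at 100 mM in ethanol, about 29.6 mg/mL. A starting dose of 50 µM, reckoned on the 6 mL of agar rather than the drop of food, comes to 3 µL per plate. Mix it into the suspension right before spotting, and give control animals 3 µL of ethanol.

I don't know that the ester's advantage carries over to oleate or to Pristionchus. You can find out by including your oleic acid at matching concentrations across a short dose series. Should fertility remain low, wash the worms and see whether their oleate actually rose before abandoning the hypothesis.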